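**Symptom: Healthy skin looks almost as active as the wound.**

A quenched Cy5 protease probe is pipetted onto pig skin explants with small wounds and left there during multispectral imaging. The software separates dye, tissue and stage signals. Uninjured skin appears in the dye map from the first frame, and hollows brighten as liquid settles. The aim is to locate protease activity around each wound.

**Likely cause:** Uncleaved probe still glows, and a library with one dye entry counts most of that light as cleavage. First-frame subtraction cannot correct for liquid that moves later. The uncleaved spectrum may, however, be shifted enough to separate.

**Remedy:** Keep acquisition settings fixed throughout these steps.

1. Record each untreated explant and the bare stage.
2. Record intact probe on uninjured skin immediately after application. Avoid the wound, where cleavage may begin quickly.
3. Record activated probe on the wound at peak activation.
4. Subtract the matching autofluorescence from both probe spectra.
5. Fit every cube as a nonnegative sum of activated probe, intact probe, tissue and stage. Map only the activated weight, minus its pre-probe value.

**Verification:** The shift is established for just one probe and instrument, so confirm that your peak-normalized probe spectra differ by more than replicates do. Uninjured skin should now appear in the intact channel, and an inhibitor should suppress the wound's activated signal.

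**If separation fails:** When the spectra coincide or their weights trade erratically, use one dye spectrum with baseline subtraction and an inhibitor control.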